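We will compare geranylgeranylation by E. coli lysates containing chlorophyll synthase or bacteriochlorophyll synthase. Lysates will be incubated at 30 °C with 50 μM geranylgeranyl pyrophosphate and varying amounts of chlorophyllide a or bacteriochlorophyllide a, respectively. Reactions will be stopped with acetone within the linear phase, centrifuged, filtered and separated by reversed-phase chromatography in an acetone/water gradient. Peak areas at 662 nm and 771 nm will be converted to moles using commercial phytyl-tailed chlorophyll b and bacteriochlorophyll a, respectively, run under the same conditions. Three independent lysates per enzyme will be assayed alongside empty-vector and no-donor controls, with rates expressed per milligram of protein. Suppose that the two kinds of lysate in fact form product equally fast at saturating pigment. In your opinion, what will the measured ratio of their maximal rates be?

The chlorophyll standard is chlorophyll b, whereas the product made from chlorophyllide a has the chlorophyll a chromophore. In aqueous acetone, 662 nm is almost at the chlorophyll a maximum but well down the flank of the chlorophyll b band, which peaks near 646 nm. Per mole, the product absorbs roughly seven to ten times more there than the standard, so its amount will be overestimated by that factor.

The standards also carry phytyl tails instead of geranylgeranyl ones, but this hardly matters. The tail is not conjugated with the light-absorbing ring, so it mainly changes retention time. Bacteriochlorophyll a is therefore a suitable standard for its product, and only the chlorophyll synthase rate is inflated. Neither blanks nor replicate lysates will expose that error.

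I expect a measured chlorophyll synthase to bacteriochlorophyll synthase ratio of roughly 7–10 to 1, depending on solvent and detector bandwidth, although the true ratio is 1. Recalibrating the 662 nm peaks with chlorophyll a should bring it close to 1.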